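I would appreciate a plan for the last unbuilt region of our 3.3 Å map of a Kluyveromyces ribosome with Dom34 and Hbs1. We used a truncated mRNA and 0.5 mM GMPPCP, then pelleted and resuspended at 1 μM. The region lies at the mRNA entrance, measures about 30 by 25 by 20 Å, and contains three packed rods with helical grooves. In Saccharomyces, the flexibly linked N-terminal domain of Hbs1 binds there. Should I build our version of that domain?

Yes, start with that domain. A nucleotide left from assembly would be the first suspect if an emptied RNA site held an isolated feature of about 0.5 kDa, even after a large dilution. Your feature is 30 Å across and contains three helices. GMPPCP cannot account for that, so ordinary homology-guided building is appropriate.

1. Align the two Hbs1 sequences over the N-terminal domain itself, since a conserved GTPase core says little about an extension. Confirm that your construct includes the domain.

2. Improve the local map if necessary, using focused classification with a soft mask around the entrance. Note the local resolution, which sets how much detail you can build.

3. Make a homology model or structure prediction from your own sequence and dock it as a rigid body. The lengths and packing of its helices should match the three rods.

4. Inspect the neighboring ribosomal proteins and rRNA for unbuilt segments, and make sure that none explains the region better.

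5. Adjust the helices and loops, using bulky side chains to establish the register. Where side chains are unresolved, keep to a backbone model. Leave out the linker to the GTPase core if you cannot see it.

6. Refine against one half-map with geometry and secondary-structure restraints, and check against the other for overfitting. Examine the interface for clashes and sensible contacts.

7. If you have a particle class without Hbs1, filter it to the same resolution and compare the entrance. The rods should disappear along with the rest of the factor. A construct lacking the domain would settle any remaining doubt.

If these checks agree, report the region as the Hbs1 N-terminal domain, giving the residue range, the local resolution and its relationship to the Saccharomyces structure.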